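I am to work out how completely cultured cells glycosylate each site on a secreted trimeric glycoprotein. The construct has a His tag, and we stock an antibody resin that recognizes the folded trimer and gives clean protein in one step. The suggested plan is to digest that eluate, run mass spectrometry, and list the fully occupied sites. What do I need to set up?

First I should settle what the list describes. If it were a specification for antibody-purified protein that we meant to use, I would measure that protein and name the purification. But I am being asked about all the secreted trimer, and measured occupancy can depend on how I collect it.

Soluble BG505 Env trimer captured with PGT145 gives occupancies more than 20% higher at a few sites than it does after tag capture and size exclusion. Some of those sites lie in gp41, far from the apex where the antibody binds, so simply discarding sites near our epitope would be no safeguard. I can't tell from that whether our protein and resin will do the same, and I have no grounds to borrow those positions or subtract a fixed amount. I need my own comparison.

1. I will mix one clarified harvest and divide it, so that culture differences cannot masquerade as purification differences.
2. I will purify one half on the antibody resin as usual.
3. I will capture the other half on Ni-NTA, run size exclusion, and keep the trimer peak. The sizing step is essential because monomers and dimers carry the tag too.
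4. I will digest and measure both preparations identically, with replicates to estimate error.
5. I will subtract one occupancy from the other at every site, however far from the epitope. This matters most, since a protein-wide average would bury a few large gaps.
6. If the routes agree within error, I can use either. Otherwise I will repeat with a fresh harvest and report both values, labeled by route, wherever the gap returns.

The tag route offers a sensible estimate without relying on glycans, though that alone doesn't make it closer to the truth. I will book both columns and hold the list of full sites until I have both sets of numbers.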